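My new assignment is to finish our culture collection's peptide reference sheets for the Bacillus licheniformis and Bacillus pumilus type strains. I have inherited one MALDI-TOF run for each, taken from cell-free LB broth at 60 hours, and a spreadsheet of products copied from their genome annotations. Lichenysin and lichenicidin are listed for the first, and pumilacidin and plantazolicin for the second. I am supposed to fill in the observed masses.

These spectra arise from whatever one strain made, released into LB and left intact at 60 hours. The spreadsheet describes genetic potential. Both type strains can lack their signature lipopeptide despite having the genes, so filling every row with the nearest peak would create false references.

I will retitle the product column "candidates" and get confirmed lichenysin and pumilacidin producers to process in parallel, along with other isolates of each species.

I also need the cells. Pumilacidin is mainly retained there, whereas broth commonly shows bacillibactin at 883.4. I will wash them with 50% acetonitrile plus 0.1% trifluoroacetic acid and scan both fractions over 800–3500. In the washes I will seek pumilacidins around 1050–1150, plantazolicin near 1336.5, and lichenicidins near 3021 and 3250.

My cultures should span LB, tryptic soy and glucose–glutamate media over 8–72 hours, including tryptic soy agar at 12–30 hours for lichenicidin. Blanks, adducts and fragments must back each name.

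If a product never appears, while its control works and protein fingerprinting confirms the strain, I will write "not detected" and list the conditions.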